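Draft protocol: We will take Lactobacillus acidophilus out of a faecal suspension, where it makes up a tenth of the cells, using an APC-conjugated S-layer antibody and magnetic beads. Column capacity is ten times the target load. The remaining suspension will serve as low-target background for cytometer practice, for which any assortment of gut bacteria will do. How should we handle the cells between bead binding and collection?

Comments: Overloading is the obvious concern, but tenfold spare capacity answers it.

Pulling one component from a mixture also pulls whatever adheres to it, which misleads when the catch is treated as pure. Maternal cells clinging to a placenta, for instance, make fetal genes seem to favour the mother's copy. Likewise, other species can follow L. acidophilus onto a column despite a specific antibody, which is why trypsin is used before loading when a pure eluate is wanted.

Here, however, the product is the flow-through, and its exact composition is immaterial. Losing a few attached neighbours costs nothing, so ordinary separation will do.

1. Bind the beads for 15 minutes at 4 °C.
2. Wash in separation buffer at 13,000 × g for 5 minutes.
3. Resuspend and load onto a conditioned column in the magnet.
4. Collect the flow-through and three washes.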